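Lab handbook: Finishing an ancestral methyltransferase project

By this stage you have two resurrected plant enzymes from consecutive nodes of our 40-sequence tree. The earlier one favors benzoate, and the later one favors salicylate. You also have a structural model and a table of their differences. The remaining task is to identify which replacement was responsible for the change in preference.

Most people would swap residues and credit whichever works. However, a thin tree can disguise several recent gains as one old replacement.

1. Add all usable homologs, especially early branches within lineages and close outgroups, because these expose separate origins.
2. Reinfer the tree, ancestors and differences, because correct ancestral activities can accompany an incorrect mutation list.
3. Map each candidate's origins and node probabilities, because assays cannot establish timing.
4. Retest candidates in the new earlier enzyme, because a likely cause needs both placement and effect. Until both hold, claim only sufficiency for a successful swap.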